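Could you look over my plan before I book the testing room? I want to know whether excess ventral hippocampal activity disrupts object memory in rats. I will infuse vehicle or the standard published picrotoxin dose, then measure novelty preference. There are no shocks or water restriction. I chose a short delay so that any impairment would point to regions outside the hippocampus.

The published 150 ng per side can cause seizure-related signs in most rats and reduce object sampling even without those stressors, as can 100 ng. These would be leading explanations for any deficit. Experience differs across labs, so pilot first, stepping down if shakes, twitches or convulsions appear. Observe continuously from infusion through testing, compare sample exploration with vehicle, and hold back memory claims if either check fails. Also add counterbalanced muscimol inactivation. Your delay may not bypass the hippocampus, whose dorsal part can be needed at one minute.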